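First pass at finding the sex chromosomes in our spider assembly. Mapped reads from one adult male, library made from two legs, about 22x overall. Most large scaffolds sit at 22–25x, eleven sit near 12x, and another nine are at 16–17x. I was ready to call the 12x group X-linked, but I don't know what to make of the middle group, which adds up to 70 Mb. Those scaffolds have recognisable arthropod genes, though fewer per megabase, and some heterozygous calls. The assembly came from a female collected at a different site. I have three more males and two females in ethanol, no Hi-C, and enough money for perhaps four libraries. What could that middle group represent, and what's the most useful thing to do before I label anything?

My best bet is that the middle group is repeat-rich X-linked sequence. Reads from related repeats elsewhere can lift a 12x scaffold to 16–17x and create false heterozygous calls, and the low gene density fits. Many spiders have two or more X chromosomes, so another 70 Mb is plausible.

They could instead be autosomal scaffolds that lose depth, either because your male maps poorly to a female from another population or because both of her haplotypes were partly retained. If the library was amplified and the genome is very AT-rich, slightly lower GC could also cost them depth, since PCR can under-represent AT-rich fragments. Misjoins between X and autosomal sequence would also give an intermediate average. A partly differentiated neo-sex chromosome is possible, but I'd consider it last.

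The most useful step is to compare the sexes directly. Before spending anything, though, plot depth and heterozygosity in 50–100 kb windows, masking repeats and requiring mapping quality of at least 30. Repeat-rich X scaffolds should settle at half the autosomal depth and lose most heterozygous calls. Misjoins will show sharp steps, where you should inspect the assembly reads and break unsupported joins. Duplicated BUSCO genes or long self-alignments would suggest retained haplotypes, which purge_dups can remove. The GC effect doesn't hold for every library, so check it by comparing all three groups in fragment-sized windows of matching GC. If a group's shortfall disappears, suspect library bias.

Then sequence both females and two more males to about 15–20x each, using legs, the same library method (PCR-free, or with matched input and cycles) and ideally one collection site. Normalise each to its clear autosomal scaffolds and calculate male to female depth ratios per window. X-linked sequence should sit near 0.5 and autosomes near 1, since mapping problems and GC bias shared by both sexes largely cancel. A ratio that stays intermediate in unique sequence, together with male-specific alleles or k-mers, would make a neo-sex system worth pursuing, ideally with a karyotype from a fresh male.

For now, label the eleven as candidate X and leave the nine unassigned. Coverage won't tell you which X a scaffold belongs to, so hold off on X1 and X2 labels until you have Hi-C or a linkage map.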